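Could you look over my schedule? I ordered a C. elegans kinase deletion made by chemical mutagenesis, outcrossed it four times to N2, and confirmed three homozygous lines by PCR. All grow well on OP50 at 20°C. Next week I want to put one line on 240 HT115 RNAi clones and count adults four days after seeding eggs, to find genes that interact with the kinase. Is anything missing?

First check the lines on their new food. A background mutation can be nearly silent on OP50 yet severe on HT115 without RNAi, like the copper-importer mutation in strain RB2355. Your PCR would miss it, and outcrossing often retains linked mutations.

Time all three lines, N2 and an independent CRISPR deletion from egg to mid-L4 on OP50 and pure empty-vector HT115, allowing at least five days. Use bleached eggs, since even 1% OP50 can mask the defect. Screen with a line that matches the CRISPR allele, and let its timing set your counting day.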